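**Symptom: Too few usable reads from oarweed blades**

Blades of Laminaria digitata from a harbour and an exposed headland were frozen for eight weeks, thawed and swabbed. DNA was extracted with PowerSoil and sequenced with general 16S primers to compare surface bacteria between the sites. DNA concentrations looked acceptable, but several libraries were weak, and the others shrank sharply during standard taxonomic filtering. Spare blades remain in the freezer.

**Likely cause:** Swabbing tears host cells, bead kits can add chloroplast carryover, and alginate inhibits PCR.

**Fix:** Submerge spare tissue in sterile PBS containing 1% BFR Peroxyvir, a detergent–enzyme cleaner, and shake (two hours, 25 °C, 180 rpm). Remove debris (300 × g, 15 minutes), then pellet bacteria from the supernatant (10,000 × g, 10 minutes, 4 °C). Extract without beads, trying QIAamp Fast DNA Stool first. Accept low yields if they amplify undiluted.

**Check:** Benefits vary among seaweeds, so compare chloroplast fractions from triplicate washes and swabs, and include blanks.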